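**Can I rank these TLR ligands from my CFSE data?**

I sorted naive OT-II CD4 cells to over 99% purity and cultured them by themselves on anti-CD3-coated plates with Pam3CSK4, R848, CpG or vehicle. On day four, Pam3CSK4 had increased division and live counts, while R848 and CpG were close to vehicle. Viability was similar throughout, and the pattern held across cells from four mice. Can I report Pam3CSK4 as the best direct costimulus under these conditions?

Yes, the straightforward reading fits your design.

Low proliferation with R848 or CpG becomes misleading when the wells also contain GM-CSF-derived dendritic cells. Those cells respond by producing nitric oxide and prostaglandin E2, which mask stimulation and can kill T cells. In that setting you would test L-NMMA and indomethacin separately and together, because both pathways must be blocked for good recovery.

Your sorted T cells were cultured by themselves, with antibody supplying the receptor signal. The dendritic cells responsible for that suppression are absent, so there is no reason to add inhibitor arms.

Gate live single CD4 cells and calculate the division index with the same settings for every sample. Average technical replicates, then divide each ligand's value by the vehicle value from the same mouse. Show all four mice, use a paired analysis that accounts for the multiple comparisons, and present live counts alongside division. State the ligand and anti-CD3 concentrations, and describe Pam3CSK4 as the strongest direct costimulus of the three at those doses.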